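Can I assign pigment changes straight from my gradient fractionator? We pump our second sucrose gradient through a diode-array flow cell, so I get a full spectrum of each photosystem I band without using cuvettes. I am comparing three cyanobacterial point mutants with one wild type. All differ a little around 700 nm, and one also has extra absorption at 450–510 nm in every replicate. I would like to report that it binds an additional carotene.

Your flow cell sees everything travelling with the band, including loosely attached carotenoid. Two gradients can leave more of that in one strain, and replicates will agree if the carryover is consistent. Find out whether the extra absorption stays with the complex.

Save the bands, dilute them twofold in sucrose-free buffer, and rerun mutants and wild type together on fresh 10–30% gradients. Keep the detergent mild, such as 0.05% dodecyl maltoside, to protect integral pigments. Read the same oligomer with unchanged detector settings and matched blanks. For each baseline-corrected trace, calculate S = N × A/Q, with N the chlorophylls per monomer and Q the area over 550–750 nm. Then superimpose each mutant's difference from wild type for the two runs.

If your bump goes away and the 700 nm feature stays put, loose pigment explains it. If it keeps its size and shape beyond wild-type scatter, seek confirmation from pigment analysis of the cleaner band or a structure. Evidence on how many gradients suffice is thin, so follow a shrinking bump until it levels off.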